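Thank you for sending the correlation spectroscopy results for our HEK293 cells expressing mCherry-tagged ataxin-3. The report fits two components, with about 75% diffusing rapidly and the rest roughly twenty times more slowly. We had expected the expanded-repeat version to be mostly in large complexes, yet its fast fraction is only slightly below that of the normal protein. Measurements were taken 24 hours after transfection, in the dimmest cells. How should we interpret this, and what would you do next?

The simplest reading is that most of the mobile expanded ataxin-3 is still monomeric or in small complexes under these conditions. That is plausible, because full-length expanded ataxin-3 aggregates slowly, and dim cells at 24 hours are the least likely to have started. Those cells suit correlation spectroscopy, but select against aggregation.

The slow component is not necessarily aggregate, especially as the normal protein has it too. Twentyfold slower diffusion would imply roughly 8,000 times the mass for a compact particle, so transient binding to cellular structures or large ubiquitinated assemblies is more likely. Nor is 25% necessarily its share of the protein, since species are weighted by brightness squared. Meanwhile, small oligomers can hide in the fast component, and immobile aggregates bleach without contributing properly to the curve.

I would first reexamine the existing traces. Compare brightness per particle between constructs, and look for bright bursts, including in any segments discarded before fitting. Higher brightness or more bursts with the expanded protein would support oligomers. Treat the small difference in fast fraction as unproven unless it holds across independent transfections.

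Next, measure both constructs at 24, 48 and 72 hours, using about 20 cells per condition in each of three transfections. Match expression levels, and analyze nucleus and cytoplasm separately, since ataxin-3 tends to aggregate in the nucleus. Include free mCherry and a tandem dimer as brightness standards, and keep laser power low to limit bleaching and flicker. Run an anti-mCherry blot too, because cleaved tag would inflate the fast fraction.

For brighter cells, use photobleaching recovery to detect immobile material, and test the whole population for SDS-resistant aggregates with a filter trap. If the constructs still look alike, try an expanded C-terminal fragment as a positive control, since it aggregates much more readily. If that gives a clear signal, you can be reasonably confident that your full-length protein remains largely soluble.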